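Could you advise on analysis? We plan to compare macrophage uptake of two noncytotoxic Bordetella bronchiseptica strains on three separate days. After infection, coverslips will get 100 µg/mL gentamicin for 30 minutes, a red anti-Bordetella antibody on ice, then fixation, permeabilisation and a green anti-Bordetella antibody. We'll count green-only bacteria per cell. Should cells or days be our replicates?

Your gentamicin step made me pause, because whenever a readout merges a compartment with its surroundings, the surroundings get counted in. Membrane tension images probably suffer this way at a cell's rim, where upper membrane intrudes into a section meant to show the bottom one.

In a plating assay, surface survivors would pass as engulfed bacteria. With recovery as low as 0.01%, you would titrate to complete killing, which for this species can take 1 mg/mL in half an hour, ten times your dose.

That error requires outside and inside bacteria to look alike, and yours won't. The red antibody goes on while the macrophages are intact, so surface bacteria, alive or dead, are marked and excluded. Keep your protocol. Average the green-only counts for each strain within each day, and compare strains with days as paired replicates.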